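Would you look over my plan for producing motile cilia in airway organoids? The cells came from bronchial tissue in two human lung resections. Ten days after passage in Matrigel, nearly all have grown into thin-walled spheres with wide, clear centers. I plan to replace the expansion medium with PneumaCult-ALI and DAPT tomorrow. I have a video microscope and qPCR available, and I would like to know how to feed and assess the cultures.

Go ahead with the direct switch. It can disappoint with swab-derived nasal organoids, which mostly stay solid and probably lack room for inward-facing cilia. Those may benefit from four days in growth-factor-free Advanced DMEM/F-12 to open their lumens, although results are mixed across labs and anyone using that step should check it against a direct switch. Your organoids come from lung and already have wide cavities, so they do not need it.

1. Photograph several fields from each donor tomorrow to record their starting appearance. Harvest an expanding well from each for baseline RNA.
2. Prepare complete PneumaCult-ALI, including the supplied supplements, heparin and hydrocortisone, according to the manufacturer's directions. Add DAPT to 10 µM.
3. Remove the expansion medium without disturbing the domes, and cover them with the warmed differentiation medium. Replace it every other day.
4. Begin inspecting after about a week. Focus on the inner edge of each wall at roughly 400×, and check again at each feed, since onset can differ between donors.
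5. Once beating is well established, choose one recording day for both lines. Keep the stage temperature consistent, because ciliary movement is sensitive to cooling.
6. Film fields chosen in advance. Divide the number of beating organoids by the total number in those fields, including the motionless ones. Filming only the most impressive examples would overstate your success.
7. Confirm differentiation by measuring FOXJ1 and SNTN expression against your baseline RNA. Both should rise. Alternatively, fix a dome and stain for acetylated tubulin, looking for cilia along the luminal surface.

Report each donor separately, with the day of measurement. If either line beats poorly, verify that its lumens have stayed open and that the medium was made correctly before you extend the DAPT treatment.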